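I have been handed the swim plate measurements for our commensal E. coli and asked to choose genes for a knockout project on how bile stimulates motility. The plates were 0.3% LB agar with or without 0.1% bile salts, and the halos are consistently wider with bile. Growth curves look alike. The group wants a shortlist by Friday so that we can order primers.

Before choosing genes, I need to know that the cells changed. Even 0.1% bile salts can soften this agar, and a weaker gel could account for all the extra spread. The evidence is only qualitative, so I cannot subtract a correction. I will grow cells to mid-log with and without bile, wash gently, inoculate identical bile-free plates immediately, and measure early. A null result could just mean that the response faded, so I will also film cells kept in broth with and without bile. The primers can wait for those speeds.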